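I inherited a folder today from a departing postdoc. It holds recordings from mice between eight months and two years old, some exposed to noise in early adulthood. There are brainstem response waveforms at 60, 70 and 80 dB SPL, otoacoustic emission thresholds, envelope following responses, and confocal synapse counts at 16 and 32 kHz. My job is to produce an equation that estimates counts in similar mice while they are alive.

Wave 1 arises when auditory nerve fibers fire together, so losing synapses shrinks it. Failing outer hair cells can shrink it too, which tempts me toward 80 dB, where their amplification matters less. Yet for broad loss like this, amplitude at 60 dB predicts better, even across varied thresholds. Perhaps loud tones recruit distant cochlear regions, though the mechanism is unsettled.

So I'll confirm that the worst ears have readable peaks at 60, then fit count = b0 + b1 × amplitude at corresponding frequencies. I'll fit 70 and 80 separately and leave out growth slopes, which shouldn't help.

The envelope responses, adjusted for emission threshold, must compete against the 60 dB model. I expect roughly a tie at best, whereas comparing against 80 would flatter them.

Because this guidance comes from one strain, I'll check root-mean-square error with repeated ten-fold cross-validation, keeping each mouse together and picking levels from training data only. I need to beat intercept-only and emissions-only predictions. Even then I can't claim specificity, since hair cells and synapses decline together.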